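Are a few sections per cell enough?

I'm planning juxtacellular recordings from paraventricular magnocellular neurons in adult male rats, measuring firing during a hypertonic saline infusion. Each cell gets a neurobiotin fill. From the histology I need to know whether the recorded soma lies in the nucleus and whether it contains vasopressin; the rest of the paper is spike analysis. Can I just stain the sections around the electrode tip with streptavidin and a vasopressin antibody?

Both things you need from the histology are properties of the soma, so yes, your plan is sufficient.

Fills of these neurons demand much more work when someone wants to count axons or measure dendrites. A vasopressin cell in this nucleus can give off several axon-like processes, and choosing one as the axon leaves the others misfiled as dendrites. That kind of project requires following every process through serial sections. Your results never assign an identity to a process, so that mistake has no way into them.

Cut through the recording site, reveal the neurobiotin with fluorescent streptavidin at 1:1000, and find the filled cell body. Immunostain that section for vasopressin, using a well-separated fluorophore and your usual staining controls. Take a low-power image showing the soma relative to the third ventricle and the outline of the nucleus, then a confocal image showing both channels in the cell body. If it lies within the nucleus and is immunopositive, enter the recording in your vasopressin group and get on with the spike analysis.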